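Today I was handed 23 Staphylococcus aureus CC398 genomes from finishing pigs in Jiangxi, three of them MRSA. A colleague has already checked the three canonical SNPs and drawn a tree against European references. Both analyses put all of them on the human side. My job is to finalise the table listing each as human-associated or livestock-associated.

I can't sign this off yet. Both analyses merely exclude classic livestock CC398, and China's own animal-adapted clade, pig MRSA included, types as human too. What our tree lacks is Chinese animal genomes. I'll add them, susceptible ones included, alongside worker and patient genomes, then rebuild with recombination masked. Supported clustering with those animals, plus an incomplete or absent scn, chp and sak set, will mean regional livestock. I'd expect tet(L) rather than tet(M) as corroboration. I'll write "human-associated" only for isolates clustering with human ones, and leave doubtful placements unresolved.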